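**Advice from the metabolite facility**

A measurement that pools several contributions will read high if you label it as just one of them.

Users measuring free cysteine, for instance, often protect it with a capping reagent. As the reagent removes free cysteine, more is released from a reversible complex with pyruvate and is capped in turn. The reported "free" pool includes material that was bound.

Users measuring ATP binding extract their protein and count the nucleotide. Even extensively dialysed protein can retain some from before the experiment, probably from its expression host, and this is scored as new binding. Both peaks are measured accurately, but each contains more than its label says.

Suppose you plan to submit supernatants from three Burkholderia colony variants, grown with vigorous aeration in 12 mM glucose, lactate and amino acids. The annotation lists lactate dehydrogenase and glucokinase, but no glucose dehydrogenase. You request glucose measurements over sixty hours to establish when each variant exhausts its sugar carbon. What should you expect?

Expect glucose to run out before its carbon does. The pooled quantity here is glucose loss, and the label is "consumed". Alongside true consumption, like the released cysteine or the old ATP, comes glucose that has merely become extracellular gluconate. You would date exhaustion too early, by a different margin for each variant.

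The gap in the annotation offers no protection. Burkholderia with the same gap can accumulate gluconate equal to about 30–90% of the starting glucose and draw on it once glucose is low, though how much your variants make in a lactate medium, if any, must be measured. An ATP-free control fixes the binding assay, but a glucose-free culture cannot reveal a product of glucose.

Request proton NMR with an internal standard for glucose, gluconate and any 2-ketogluconate, and include uninoculated medium. If 12 mM glucose became 1 mM glucose and 9 mM gluconate, only 17% of the carbon would have been consumed. Sample densely around glucose depletion, and judge exhaustion from the sum.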